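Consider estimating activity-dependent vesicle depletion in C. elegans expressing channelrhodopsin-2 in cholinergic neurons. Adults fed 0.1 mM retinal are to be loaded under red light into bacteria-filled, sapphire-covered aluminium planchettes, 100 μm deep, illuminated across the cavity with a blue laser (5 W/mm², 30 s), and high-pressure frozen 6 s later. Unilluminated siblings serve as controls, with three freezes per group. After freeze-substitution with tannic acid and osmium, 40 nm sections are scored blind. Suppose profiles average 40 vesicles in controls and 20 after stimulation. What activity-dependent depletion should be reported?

The arithmetic gives a 50% drop, but I need to follow what happens to the vesicles before attributing it to activity. They start in a living terminal, where light should open channelrhodopsin and drive fusion. That takes roughly 1 mW/mm², whereas 5 W/mm² is thousands of times more.

Where does the excess go? Each square millimetre receives 150 J over 30 seconds. If the aluminium and bacteria absorb roughly a tenth, that is 15 J, while the sample and underlying metal have a heat capacity of only about 1 to 2 mJ per degree for that area. Sapphire and the holder will conduct heat away, but keeping the rise to a few degrees would require continuously removing about half a watt per square millimetre through very good thermal contacts. I would expect heating by tens of degrees or more, alongside blue-light photodamage. The worms could well be killed.

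Vesicles could then disappear through injury-driven calcium entry and fusion, disperse from swollen terminals, or become unrecognisable membrane. Retrieval could also fail. The unilluminated siblings experience none of this, so the comparison mixes injury with channelrhodopsin activity.

Next comes the six-second wait. A healthy terminal would retrieve some membrane and might re-form some vesicles, so even a clean count would describe net depletion at that time. This is a smaller matter, and the wait won't reverse heat damage. Freezing, substitution and blind scoring then faithfully record whatever state remains.

I would not report an activity-dependent depletion from these data. They show 50% fewer vesicles per profile after an exposure likely to be damaging, and the share due to activity cannot be recovered. I would check that the stated irradiance is correct, then repeat at a few mW/mm², confirming temperature and survival in a loaded planchette and including identically illuminated retinal-free worms.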